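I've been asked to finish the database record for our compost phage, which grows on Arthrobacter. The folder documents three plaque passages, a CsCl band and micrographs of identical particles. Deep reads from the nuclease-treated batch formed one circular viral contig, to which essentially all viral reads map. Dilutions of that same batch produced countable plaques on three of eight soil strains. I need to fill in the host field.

Can I assign all three hosts to this phage? I would hesitate if I had only the passages, band and pictures, since two phages of the same shape can come through all of those together. The hosts would then belong to the stock until its contents were known. Here, though, the very batch that was plated has one genome accounting for essentially all its viral reads. That makes it one phage within the detection limit, and there is no reason to screen plaques by PCR. I'll enter the three strains and submit the record.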